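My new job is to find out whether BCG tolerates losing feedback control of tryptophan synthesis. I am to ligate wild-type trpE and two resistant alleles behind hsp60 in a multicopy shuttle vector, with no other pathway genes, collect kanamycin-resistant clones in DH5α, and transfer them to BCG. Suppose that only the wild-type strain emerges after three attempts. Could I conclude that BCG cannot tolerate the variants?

There are two organisms in this chain, and the unrestrained enzyme would be produced in both. Whenever a construct must survive one host to reach another, its absence at the end may reflect the first host's tolerance alone.

Since hsp60 functions in E. coli, my variants face their first test in DH5α. If they vanish there, BCG will never have encountered them. I would be reporting lethality in an organism that I hadn't tested, and three attempts would only have repeated the error. The wild-type control would show that the procedure works, but would not locate the loss.

In fact, feedback-resistant trpE under hsp60 can fail completely in DH5α and still be recovered in BCG. Chorismate depletion or surplus anthranilate is probably responsible, though that hasn't been tested directly. Leaving out the partner subunit and using rich plates give me no assurance.

To put the question to BCG itself, I'll desalt the variant ligations and electroporate them straight in, alongside a vector-only ligation. I'll spread each whole recovery on 25 µg/mL kanamycin and wait three weeks, letting the background tell me how many colonies to screen by junction PCR. Before calling either allele tolerated, I'll sequence its promoter and complete insert from amplicons, and check for reduced fluoro-anthranilate susceptibility in tryptophan-free medium.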